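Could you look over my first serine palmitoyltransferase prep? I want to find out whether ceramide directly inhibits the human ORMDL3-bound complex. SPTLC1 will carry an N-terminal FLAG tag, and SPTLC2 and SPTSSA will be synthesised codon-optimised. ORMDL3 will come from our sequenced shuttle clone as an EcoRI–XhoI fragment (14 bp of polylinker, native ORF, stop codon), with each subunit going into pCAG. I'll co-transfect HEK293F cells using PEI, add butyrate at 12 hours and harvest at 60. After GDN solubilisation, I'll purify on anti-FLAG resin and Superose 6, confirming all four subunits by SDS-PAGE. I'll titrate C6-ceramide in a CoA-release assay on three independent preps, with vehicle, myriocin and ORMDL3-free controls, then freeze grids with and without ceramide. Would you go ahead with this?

I'll start with whether the assay can show direct inhibition. C6-ceramide will partition into GDN micelles, so its apparent potency will depend on detergent concentration, but that should not invent an ORMDL3-dependent effect. Background CoA release and solvent effects are covered by myriocin and vehicle. Endogenous ORMDLs or lipids could co-purify and narrow the response, although overexpression should dilute the former, and the grids without added ceramide may reveal the latter. The FLAG tag is on SPTLC1, so it leaves the regulatory subunit untouched.

The ORMDL3 insert gives me more pause. Moving an ORF with a little polylinker usually works because, for most proteins, a poor start context merely lowers yield. Here no Kozak sequence is specified, and the native second codon, for asparagine, puts A rather than the favoured G at position +4. Unless the polylinker happens to supply a purine at −3, a substantial share of ribosomes could scan past the first AUG. ORMDL3 has another in-frame methionine at about residue 17, where they could start instead.

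That shortened protein would keep its membrane helices and probably still assemble with the enzyme. However, it would lack the N-terminus that ceramide helps stabilise in the position that blocks substrate access. The loss is roughly 2 kDa, which is easy to overlook on a gel, and Superose 6 would not separate the complexes. All three preps could therefore appear complete yet respond weakly, and the ORMDL3-free control would only reinforce a false conclusion that ceramide does little.

I would go ahead after one cloning change and with one check. Place GCCACC directly before the first ATG, unless the clone's sequence already shows an equally strong context, keeping the second codon native and the N-terminus untagged. Then confirm by mass spectrometry that the purified ORMDL3 is predominantly full length before titrating or freezing grids. I am unsure how much truncation would actually occur, but fairly confident that the risk justifies this small effort.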